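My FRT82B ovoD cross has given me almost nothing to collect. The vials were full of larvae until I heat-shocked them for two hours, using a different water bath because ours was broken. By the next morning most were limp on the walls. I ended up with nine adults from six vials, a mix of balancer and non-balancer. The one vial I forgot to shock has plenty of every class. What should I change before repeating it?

The replacement bath probably ran too hot. Overnight death across genotypes, with a healthy unshocked vial, points to the shock itself, and two hours at 39 to 40°C can kill most larvae.

- Put a trusted thermometer in a dummy food vial in that bath and adjust until it holds 37°C. Watch for overshoot, circulate the water and keep vials off the heater.
- Shock for one hour on two or three consecutive days, starting around late second instar.
- Use uncrowded vials with dry, breathable plugs, and return them promptly to 25°C.

Try one spare vial first and check it the next morning. If larvae still die at a verified 37°C, drop to 30 to 45 minutes or use a 37°C incubator for two hours. Keep flipping the parents meanwhile so replacements are ready.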